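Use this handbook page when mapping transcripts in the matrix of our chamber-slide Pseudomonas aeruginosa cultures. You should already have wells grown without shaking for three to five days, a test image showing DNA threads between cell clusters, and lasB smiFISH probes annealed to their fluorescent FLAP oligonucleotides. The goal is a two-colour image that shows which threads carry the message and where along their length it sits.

1. Rinse four wells gently and leave them unfixed and unpermeabilised, since the target is outside the cells.
2. Add RNase-free DNase I at 0, 0.02, 0.05 and 0.1 mg/mL in 100 mM Tris (pH 7.5) with 25 mM MgCl2 and added CaCl2. Leave for 30 minutes at 37°C. This step matters most: the threads' DNA masks the RNA, so probing directly gives false negatives.
3. Rinse away the enzyme with nuclease-free water. Prepare for probing with 15 minutes in fresh 40% formamide, 1× SSC, at 22°C.
4. Hybridise in 100 µL of probe mix overnight at 37°C, sealed and dark to prevent drying and bleaching.
5. Wash, apply 2 µM TOTO-1 for 15 minutes to reveal the threads, and image.
6. Select the weakest treatment giving distinct signal on continuous threads, usually 0.05–0.1 mg/mL. Expect some fragmentation at the upper end. This range rests on limited evidence, so check every enzyme lot.
7. Run scrambled-probe, FLAP-only and knockout wells at that dose, because undigested controls would stay dark regardless of specificity.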